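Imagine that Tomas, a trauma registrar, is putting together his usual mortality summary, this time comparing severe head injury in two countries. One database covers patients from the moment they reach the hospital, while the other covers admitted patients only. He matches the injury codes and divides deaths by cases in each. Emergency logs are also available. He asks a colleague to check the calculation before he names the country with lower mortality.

One database starts at arrival and the other at admission, so deaths in between count against only one country. This understates U.S. heart attack mortality relative to Germany's, but the size for head injury needs checking.

Tomas should count unadmitted deaths with head injury listed first in the second country's logs and add them to its deaths and its cases. He should also try excluding same-day stays from both databases, without assuming the two corrections will agree. He should report both beside his original ratio before naming either country.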